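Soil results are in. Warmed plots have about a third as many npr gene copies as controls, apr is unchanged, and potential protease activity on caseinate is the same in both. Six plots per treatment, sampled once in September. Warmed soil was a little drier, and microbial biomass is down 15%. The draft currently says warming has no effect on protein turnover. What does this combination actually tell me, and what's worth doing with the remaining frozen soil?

Warming appears to have reduced one group of protease producers without changing the soil's capacity to digest casein. That doesn't establish unchanged protein turnover, because the assay supplies excess substrate and water at a common temperature. Field rates could be higher through warmth or lower through drying.

The npr decline far exceeds the biomass loss, suggesting a community shift. Activity could hold up because apr carriers, fungi and organisms your primers miss supply most of it, or because enzymes persist on soil particles. Activity per unit biomass is about 18% higher, though that needs testing plot by plot.

I'd first check that everything is expressed per gram of dry soil, then run dilutions and spikes to check qPCR inhibition, with 16S for normalisation. Next, assay the frozen soil with and without 1,10-phenanthroline or PMSF, including solvent controls, to compare metalloprotease and serine protease contributions. Both npr and the usual apr target encode metalloproteases, so this won't separate those two.

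If turnover is central to the paper, use 15N amino acid pool dilution on fresh soil at field temperature and moisture, since freezing disturbs those pools.

For now, write: "In September, potential protease activity did not differ detectably between treatments despite lower npr abundance under warming." Include the confidence interval, as six plots could hide a moderate effect.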